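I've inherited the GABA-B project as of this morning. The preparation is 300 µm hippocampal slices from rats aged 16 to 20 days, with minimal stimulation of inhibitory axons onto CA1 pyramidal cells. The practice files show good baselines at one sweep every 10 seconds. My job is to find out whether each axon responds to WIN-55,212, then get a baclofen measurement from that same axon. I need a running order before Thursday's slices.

My instinct is to let WIN reach a plateau, but after ten minutes something that lipophilic will hardly wash out. Chasing it with an antagonist would mean testing baclofen with CB1 still occupied.

Do I need the plateau, though? I only want a label for the axon, and a partial drop gives me that. A quick exposure can be reversible, probably because little soaks in.

I'll set the submerged bath to 32 °C and measure the flow to be sure of 10-12 ml/min. After five baseline minutes, I'll run 1 µM WIN for two minutes by the timer. I expect sensitive axons to drop by something like 40%. With so few sweeps, I must average, keep the failures, and use equal-length baseline windows for comparison.

Then I'll allow about five minutes of plain wash. Baclofen, at 10 µM, goes on only after a steady return to the baseline range. Cells that never get there are out.

This recovery isn't widely documented, so I'll spend Thursday checking it. I'll also schedule baclofen-first controls in case residual WIN matters.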